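Calcein violet makes living tuberculosis bacteria glow, while Sytox green marks damaged ones. Formaldehyde fixation might be expected to scramble these labels, yet cells stained beforehand keep both, for reasons unknown. A treatment harsh enough to kill can spare the feature being measured.

**Exercise**

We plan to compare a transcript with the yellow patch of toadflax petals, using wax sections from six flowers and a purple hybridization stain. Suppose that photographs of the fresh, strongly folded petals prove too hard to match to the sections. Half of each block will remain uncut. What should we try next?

**Solution**

The photographs are a detour around a loss that nobody has verified. Such detours often bypass information that is still readable. Here pigment corresponds to the dyes and embedding to fixation, so giving up could waste a boundary preserved in the blocks.

In the related snapdragon, yellow and magenta can survive into wax, disappearing only with dewaxing and later processing. The colour must therefore be read partway through, whereas the bacterial dyes can wait.

Toadflax needs its own check. Cut a section across the patch and view it unstained, wax in place. If yellow is confined to the expected cells, photograph each new section at fixed exposure and white balance. Then dewax, hybridize, rephotograph, and overlay the pairs using anatomical landmarks.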